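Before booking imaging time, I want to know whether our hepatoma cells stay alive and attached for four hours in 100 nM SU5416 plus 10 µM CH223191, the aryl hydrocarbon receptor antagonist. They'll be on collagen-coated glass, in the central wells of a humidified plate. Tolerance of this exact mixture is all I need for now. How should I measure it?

Evaporation is the common concern, but humidified central wells take care of that.

Pairing an agonist with excess blocker can cause trouble when the receptor is then assumed to be silent, because some ligands escape blockade. SU5416 can do so with CH223191 in hepatoma reporter assays, making an AHR-dependent signal look independent of that receptor. Results elsewhere are mixed, so check this before any later claim about mechanism.

It may well happen in your wells, but it can't change your answer. The cells either tolerate this mixture or they don't, whatever the receptor is doing. Use an ordinary live/dead stain at four hours, with solvent-matched wells and a killed-cell control. Count attached cells as well as the dead fraction, repeat on three independent cultures, and book the microscope if both resemble vehicle.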